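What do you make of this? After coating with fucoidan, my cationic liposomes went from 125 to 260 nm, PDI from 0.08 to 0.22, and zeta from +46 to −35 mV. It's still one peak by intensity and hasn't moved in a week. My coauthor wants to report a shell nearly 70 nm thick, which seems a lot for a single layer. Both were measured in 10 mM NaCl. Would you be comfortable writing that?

No, I'd report successful coating, but not a 70 nm shell. The charge reversal is good evidence that fucoidan is on the surface. Halving the 135 nm increase, however, assumes that each particle still contains one vesicle, and an adsorbed layer is usually a few nanometres to perhaps a couple of tens.

There are three likely contributions, in this order:

1. Small clusters probably formed during coating, as fucoidan bridged neighbouring vesicles. That fits the higher PDI. DLS cannot resolve singles from doublets and triplets, and once overcharged, clusters can easily stay unchanged for a week.
2. Intensity weighting exaggerates the shift, since a minority of larger particles can dominate the signal.
3. Extended polymer loops and tails add drag, particularly with high molecular weight fucoidan at low salt, though I doubt they explain the whole increase.

The quickest test is to recoat at a fivefold lower lipid concentration, adding the vesicles in one quick injection to vigorously stirred fucoidan at your current polymer to lipid ratio and at half, two and four times that. Dripping may let already negative vesicles bind positive ones arriving later, so getting the same size at several slow rates would not rule out clusters. If size and PDI fall while zeta stays negative, clustering was probably inflating the number. Run fucoidan alone too, since it can contain aggregates of its own.

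If you have access to nanoparticle tracking, compare counts at equal lipid concentration. Individual coating should roughly preserve the particle number, whereas clustering reduces it. Cryo-TEM is the best fallback for seeing clusters directly, although the hydrated coat may be nearly invisible. If thickness is central to the paper, you would want SAXS or neutron scattering.

Otherwise, you need no further experiments to write: "Fucoidan addition reversed the zeta potential from +46 to −35 mV, consistent with surface adsorption. The hydrodynamic diameter in 10 mM NaCl increased from 125 to 260 nm and the PDI from 0.08 to 0.22, with no further change over one week. The increase may reflect both adsorbed polymer and limited vesicle clustering."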